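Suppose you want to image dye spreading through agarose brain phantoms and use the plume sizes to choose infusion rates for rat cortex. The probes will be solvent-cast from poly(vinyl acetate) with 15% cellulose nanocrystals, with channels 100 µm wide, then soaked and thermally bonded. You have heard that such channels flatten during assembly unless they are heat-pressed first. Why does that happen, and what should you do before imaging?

**What goes wrong with casting alone?**
Soaking and bonding remove half or more of the channel depth, so a small plume could reflect poor delivery.

**Why do pressed channels hold up?**
Pressing stiffens the dry film. That is probably the reason, though bonding takes place when the film is wet and far softer.

**Which probes should you image?**
Press the dried film, still on its mold, at 90 °C for one hour. Some pressed 100 µm channels collapse in rat cortex, so use pressed 50 µm channels for both phantoms and animals.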